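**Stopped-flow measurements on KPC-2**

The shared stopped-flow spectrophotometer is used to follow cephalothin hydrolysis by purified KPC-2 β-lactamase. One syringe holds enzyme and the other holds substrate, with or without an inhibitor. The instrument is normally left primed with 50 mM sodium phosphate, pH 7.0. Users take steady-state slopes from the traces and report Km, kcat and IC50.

Run KPC-2 in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. Phosphate inhibits it competitively (Ki about 7 mM), so 50 mM inflates Km and IC50 severalfold, although curves still fit well.

1. Flush both syringes and the lines, because residual phosphate must stay below about 0.5 mM.
2. Measure saturation curves at 10–100 mM buffer, since even concentrated HEPES interferes. Equalize ionic strength with NaCl, because salt changes rates.
3. Look for rising Km with steady kcat, which signals competition, and work well below the buffer's Ki.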